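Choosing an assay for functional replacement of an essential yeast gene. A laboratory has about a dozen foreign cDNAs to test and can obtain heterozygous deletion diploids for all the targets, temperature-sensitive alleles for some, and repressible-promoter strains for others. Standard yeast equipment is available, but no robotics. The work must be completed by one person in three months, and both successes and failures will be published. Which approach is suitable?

Use the heterozygous deletion diploids for all twelve, with tetrad dissection as the deciding assay. This tests every cDNA against a true null under the same conditions, which makes successes and failures comparable, and the scale is manageable by hand.

Clone each cDNA into a URA3 CEN vector with a constitutive promoter such as GPD, and sequence it. Transform each diploid with the cDNA, empty vector and the corresponding yeast gene in the same vector. Sporulate two independent transformants for five to seven days at 25 °C, then dissect about 20 tetrads per cDNA and ten per control on YPD. If the strains carry the Magic Marker, you can screen first by plating spores with and without G418, but still dissect every negative, even if its yeast control worked. Plating can miss real rescue, perhaps because weak growers are lost among background colonies. This may not happen in every lab, so check by comparing the two assays, and report them separately.

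Rescue means recovering G418-resistant haploids that all carry the plasmid and fail to grow on 5-FOA, which shows that they depend on it. Small colonies and third survivors in a tetrad count if they pass these tests, since rescue can be partial and the plasmid does not reach every spore. Measure its strength with spot dilutions or growth curves. Call a failure only when the yeast gene rescues in tetrads and the cDNA plasmid reaches about fifteen wild-type sister spores without rescuing any deletion spores, and keep plates for a week to catch slow growers. Retest negatives with a weaker promoter in case of toxicity, and check protein expression by western blot where possible. Report them as failing to complement under the conditions tested.

Temperature-sensitive alleles give an answer within a week of transformation and are useful when a diploid sporulates badly or rescue may fail at germination. However, heat can inactivate the foreign protein, and residual yeast protein can help or interfere. Repressible strains suit heat-sensitive proteins, but leaky expression can mimic rescue. Use both as supporting evidence. Plasmid shuffling is the better choice if you later want to test many variants of one gene.

Allow three weeks for cloning, five for sporulation and dissection, and four for repeats and follow-up. Sporulate the untransformed diploids while you clone, checking for two viable, G418-sensitive spores per tetrad, so that faulty strains can be replaced early.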